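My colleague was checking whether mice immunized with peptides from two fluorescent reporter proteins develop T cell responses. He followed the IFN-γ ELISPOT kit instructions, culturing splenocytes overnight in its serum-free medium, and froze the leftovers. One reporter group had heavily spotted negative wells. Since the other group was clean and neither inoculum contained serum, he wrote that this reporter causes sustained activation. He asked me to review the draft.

The claim needs a comparison of the same cells in two media. Serum-free medium can still contain proteins, and one immunogen may prime cells that respond to an ingredient. The clean group was primed differently, so it cannot control for this. Serum-free inocula do not settle it either, because the peptide itself might induce cross-reactive cells.

I recommend the following repeat.

1. Prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin. Leave out serum, albumin and serum substitutes.
2. Thaw and wash cells from each mouse in both groups, then divide them between this RPMI and kit medium. The kit arm is essential, as otherwise freezing could explain any improvement. Use the assigned medium for resuspension, peptide dilution and filling wells.
3. Plate 400,000 cells per well. In each medium, include no peptide, irrelevant peptide and matching peptide, with peptides at 20 µg/mL. Add a positive control and stop within 24 hours.
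4. Tabulate background and specific response for each animal in each medium. The specific response is matching-peptide spots minus no-peptide spots.
5. If background comes back in kit medium but largely vanishes in RPMI while the specific response remains, report a medium-dependent background and use RPMI for both groups. If both vanish, inspect viability and the positive control. If both media give high background, sustained activation gains credibility but is still not established.

Subtraction alone cannot rescue the first plate, because cells responding to both medium and peptide would be subtracted away. For now, the draft should give the counts without describing the cells' state in the animal.

This artifact rests on limited observations, and its mechanism is unconfirmed, so his own comparison must decide. He should also test protein-free RPMI separately before using it for longer cultures or other cell types, which it may not sustain.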